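Optical trapping is used to discover which motors a cargo carries. A bead held against a microtubule may pull in one direction many times, yet reverse after being lifted and allowed to rotate. Probably the first placement kept one small group of motors in contact throughout.

Survival modelling is used to discover whether a treatment slows ageing. One cohort can give an emphatic answer that the next contradicts, probably because curve parameters offset each other and housing conditions alter death times. Both methods can accumulate observations while an influential circumstance goes unsampled.

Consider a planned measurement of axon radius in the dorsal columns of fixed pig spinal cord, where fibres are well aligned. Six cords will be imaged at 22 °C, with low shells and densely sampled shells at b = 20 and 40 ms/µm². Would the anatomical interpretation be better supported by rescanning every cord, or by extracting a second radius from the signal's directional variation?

Here the unsampled circumstance is the choice of estimator. Rescans resemble pulls within a placement, or animals within a cohort, and could lend false authority to an overestimate. The match has a limit: remounting or replacing the cords would preserve any model error, so the calculation itself must change.

The second option does this. If the signal arises from one axonal compartment, radii from the spherical mean and spherical variance must be equal. In living human white matter they can differ despite good repeatability, possibly because of glia. Although somas cancel from the variance, simulated processes increase both radii, generally the mean-based one faster. Whether fixed cord behaves similarly needs checking.

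Fit harmonics through order six with a Rician likelihood, and average the zeroth- and second-order norms within segments to a signal-to-noise ratio near 100. Use diffusivities appropriate to cool, fixed tissue, and confirm that the pulses are long compared with the time to diffuse across an axon. Then test paired radius differences. Where a gap survives noise simulation and a diffusivity sweep, report both as effective MR radii, without assigning them wholly to axons.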